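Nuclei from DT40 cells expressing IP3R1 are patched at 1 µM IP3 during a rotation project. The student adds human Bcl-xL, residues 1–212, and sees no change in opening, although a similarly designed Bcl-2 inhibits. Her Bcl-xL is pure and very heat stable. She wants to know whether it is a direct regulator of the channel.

Question 1: Does the Bcl-2 control make her negative result convincing?

Answer: No. Both constructs lack membrane anchors. Limited evidence indicates that purified Bcl-xL needs its anchor to inhibit, while Bcl-2 does not.

Question 2: What should she test next?

Answer: She should compare residues 1–233 with her fragment, after excluding bacterial clipping of the tail by intact mass.

Question 3: Would heat stability validate the new batch?

Answer: No, because stable protein can be inactive. She should confirm that tens of nanomolar suppress Bax-driven dye release from liposomes.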